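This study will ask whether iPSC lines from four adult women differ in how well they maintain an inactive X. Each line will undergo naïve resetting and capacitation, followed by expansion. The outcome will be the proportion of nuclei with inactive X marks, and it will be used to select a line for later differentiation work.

Expansion in XAF alone could make a useful line look unstable. Chemically reset H9-EOS cultures lose the marks faster in XAF than in E8, with XIST gone by roughly seven weeks. To check our lines, each will grow in E8 beside a small XAF culture matched for batch and passaging reagent. We will compare weeks three and seven with baseline. Nuclei lacking both XIST clouds and H3K27me3 domains will count as eroded. XACT can accompany both marks and will not determine scores. Production will default to E8 with early harvest.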